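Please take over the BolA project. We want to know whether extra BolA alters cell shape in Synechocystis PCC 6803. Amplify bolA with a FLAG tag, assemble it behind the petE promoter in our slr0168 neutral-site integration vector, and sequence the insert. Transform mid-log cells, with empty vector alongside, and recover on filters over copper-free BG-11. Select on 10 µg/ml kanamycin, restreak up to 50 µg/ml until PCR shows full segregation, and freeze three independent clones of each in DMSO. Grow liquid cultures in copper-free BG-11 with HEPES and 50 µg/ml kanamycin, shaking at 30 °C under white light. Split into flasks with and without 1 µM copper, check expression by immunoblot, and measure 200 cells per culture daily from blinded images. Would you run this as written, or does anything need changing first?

Copper does more here than switch on our construct, so we should look at it first. Without it, Synechocystis uses cytochrome c6 in place of plastocyanin, and adding it reverses that swap. The two sets of flasks will therefore differ physiologically regardless of BolA. However, the cells grow well in the light either way, 1 µM is a normally tolerated dose, and empty-vector clones undergo the same split. We can separate a copper effect on shape from a BolA effect.

Trace copper from glassware or water could make petE leak, potentially selecting against a harmful insert during segregation. Copper-free recovery reduces that pressure, three independent clones help expose odd suppressors, and the immunoblot shows whether uninduced cells already make the protein. Even with some leakage, the empty vector gives us a baseline.

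What about the other ingredients? Kanamycin can disturb translation and bind some copper, but these are fully segregated resistant cells, all given the same dose, and the blot checks that induction works. HEPES binds copper only weakly. It can generate some peroxide under illumination, which is relevant to a protein linked to redox regulation, but the controls share that exposure and the cells have peroxide defences. DMSO from the frozen stocks is diluted away during regrowth.

The FLAG tag could impair such a small protein, so an unchanged shape would apply only to tagged BolA at the level achieved. Nothing stated suggests that this short tag is disruptive, though. Native bolA remains intact, which suits a question about extra protein, and the empty vector matches the disruption of slr0168. Daily imaging also helps us distinguish persistent shape changes from drift as cultures become denser.

I would run this as written, and I am fairly confident that the remaining risks are small or visible in the controls. We should attribute a shape change to extra BolA if it tracks expression across the clones and exceeds any copper response in the empty-vector cultures.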